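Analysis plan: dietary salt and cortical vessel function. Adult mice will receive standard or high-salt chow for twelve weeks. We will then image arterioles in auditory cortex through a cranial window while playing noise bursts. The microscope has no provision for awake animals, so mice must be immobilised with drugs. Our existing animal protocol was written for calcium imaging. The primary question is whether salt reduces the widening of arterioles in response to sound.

Both groups will receive about 1% isoflurane without chlorprothixene. That sedative can nearly abolish dilation while wide-field calcium responses look normal, which could hide a dietary effect. Light isoflurane delays dilation but preserves or enhances it, although blunting is reported above roughly 1.5%. We will therefore set the peak window from anaesthetised pilot traces and calculate 100 × (peak diameter − baseline diameter) / baseline diameter from trial averages. Because the evidence is limited and laboratories disagree, we will first confirm that control dilation clearly exceeds fluctuations during silent trials.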